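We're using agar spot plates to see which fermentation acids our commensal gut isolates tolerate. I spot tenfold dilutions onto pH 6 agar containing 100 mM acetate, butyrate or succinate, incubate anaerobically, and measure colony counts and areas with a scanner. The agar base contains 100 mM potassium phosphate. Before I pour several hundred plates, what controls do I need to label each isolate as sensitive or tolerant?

The customary control is buffered agar without acid, but it cannot show what buffer and acid do in combination. Phosphate that permits normal colonies may make an acid far more inhibitory, so an otherwise tolerant isolate gets labeled sensitive.

Pour every acid, plus acid-free agar, at 0, 10, 50 and 100 mM phosphate. Set each mixture to pH 6, and use a surface electrode after anaerobic equilibration and beside the grown spots. Spot three independent cultures per isolate.

Divide counts and areas by their acid-free counterparts at that phosphate level. Look for ratios that shift, and test an acid-by-phosphate term for each isolate. Where one appears, try the acid with NaCl replacing phosphate at equal ionic strength, roughly 0.13 M for 100 mM. Similar inhibition would suggest a general salt effect.

Assign labels at the lowest phosphate keeping pH within about 0.3 units, if adjoining levels agree. Where they disagree, list each result with its surface pH, because local acidification could be responsible. Support for this interaction is slim and comes from broth, so assume no concentration is safe until your plates confirm it.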